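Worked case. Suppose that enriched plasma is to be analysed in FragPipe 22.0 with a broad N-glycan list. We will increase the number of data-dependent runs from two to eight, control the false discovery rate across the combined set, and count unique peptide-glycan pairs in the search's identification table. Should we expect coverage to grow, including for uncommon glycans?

Extra runs can accumulate false matches, but error control across the combined set addresses that.

A subtler possibility is an eligibility rule that keeps out unfamiliar cases however often they appear. In single-cell analysis, demanding a recognised pathway can likewise discard real variation in gene expression. FragPipe 22.0's default glyco-N-DIA workflow exports only glycans with UniMod identifiers, so its plasma libraries lose nearly half the identifications, and added runs cannot complete them. Data-independent spectra yield more when searched directly in Byonic.

That loss, however, requires library export. Our count comes from the identification table, where unregistered glycans are still present. Run all eight and count as planned, expecting diminishing gains, with common and uncommon glycans both eligible.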